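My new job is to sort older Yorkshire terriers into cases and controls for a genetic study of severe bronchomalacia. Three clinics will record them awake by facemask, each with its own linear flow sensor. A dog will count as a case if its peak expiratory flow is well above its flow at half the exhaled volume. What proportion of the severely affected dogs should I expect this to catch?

Differences in sensor gain are the obvious concern, but they cancel when two flows from one linear sensor are compared. I'm less comfortable with locating a measurement by the fraction of a job completed. If a process races through most of its work and then crawls, the halfway mark belongs to the race and tells me nothing about the crawl.

An affected terrier can pass half its volume while still near peak flow, just as a healthy one does. I should expect to catch few, with the rest landing among the controls and diluting any genetic association.

The sign I need is one of duration. In awake dogs, severe collapse can show as quick emptying followed by a slow tail that carries too little air to scoop the loop. I'll ask the clinics for raw traces and plot flow and remaining volume against time. Over five to ten steady breaths, I'll take the median fraction of expiration spent in the tail, starting where flow falls below 25% of peak. Values above 0.14 will mark candidate cases. That cutoff is provisional and a normal value doesn't exclude collapse, so I'll validate the assignments against blinded bronchoscopy before we genotype.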